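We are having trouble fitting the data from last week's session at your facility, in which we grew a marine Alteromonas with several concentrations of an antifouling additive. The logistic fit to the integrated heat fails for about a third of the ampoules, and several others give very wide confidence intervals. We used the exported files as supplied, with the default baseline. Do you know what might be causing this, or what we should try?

The most likely cause is that those heat curves don't have the single S shape and plateau that a logistic model needs, although I would need to see the traces to be sure. Inhibited cultures may still have been growing when recording stopped, leaving the plateau undetermined. Alteromonas can also exhaust the oxygen in a sealed ampoule, giving an abrupt drop, shoulders or a long tail. The other main suspect is the default baseline, since even a 2 µW offset adds about 0.17 J per day to the integral.

The quickest check is to plot power against time for the good and bad fits, ordered by dose. Failures concentrated at high doses suggest unfinished or absent growth. Multiple peaks point to an unsuitable model. If the problem follows particular channels, or the integrated heat slopes steadily before growth begins, suspect the baseline.

Before refitting, remove the insertion disturbance, usually the first 30 to 60 minutes. Reset the baseline using a sterile medium blank or a flat stretch before growth, and avoid using the end of the run, when cells may still be producing heat. Then fit the first main peak on its own, with time in hours and starting values read from each curve, as poor starting values alone can prevent convergence. A Gompertz or Richards model may suit a single asymmetric peak better.

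For unfinished or multiphase curves, I would take the growth rate from the slope of log power against time during the early exponential rise, along with the time to reach a fixed power threshold. Neither needs a plateau. Report flat traces as no detectable growth, and keep them in the results, since dropping them would understate the additive's effect.

Early growth alone can miss an effect on a later phase. If you have several peaks, plot power against cumulative heat, which removes delays, and compare each phase with the control. Where they differ, we can try fitting each completed phase for maximal growth rate and apparent nutrient affinity. That model may not suit Alteromonas, especially once oxygen runs short, so we would need to check the residuals.

If you send us the files, doses and fitting script, we can check the baseline with you. Should a repeat be needed, allow about twice as long, and include medium blanks with and without the additive.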